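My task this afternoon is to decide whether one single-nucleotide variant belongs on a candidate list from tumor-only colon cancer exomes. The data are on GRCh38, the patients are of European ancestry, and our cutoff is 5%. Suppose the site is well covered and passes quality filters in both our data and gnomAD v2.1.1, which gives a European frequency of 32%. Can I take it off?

I would worry about this release if I were keeping a variant because it had no entry. Older annotations of GRCh38 tumor-only exomes can miss very common alleles, which then pass for recurrent mutations. But this SNV has an entry, at 32% in the right ancestry, with good coverage and clean quality filters. Nothing has been missed, and the value is far above our cutoff. The older database is enough for this decision. I'll mark the variant as a common polymorphism and take it off the list.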